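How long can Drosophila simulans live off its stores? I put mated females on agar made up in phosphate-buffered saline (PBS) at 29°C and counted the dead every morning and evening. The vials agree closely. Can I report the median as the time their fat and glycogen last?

Not yet. Flies on PBS can die days before their reserves require it. Repeat alongside the holidic diet's mineral base, which can extend melanogaster survival to ten days at most.

Per litre, autoclave 20 g agar, cool to 60°C, and add sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Separately add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Verify these recalled amounts.

Evidence is thin and simulans may differ, so measure triglyceride and glycogen near death.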